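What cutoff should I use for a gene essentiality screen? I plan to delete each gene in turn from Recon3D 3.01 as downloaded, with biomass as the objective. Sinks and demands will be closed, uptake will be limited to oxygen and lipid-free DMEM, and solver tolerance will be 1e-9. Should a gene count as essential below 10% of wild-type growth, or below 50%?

Best answer: Either cutoff divides by wild-type growth, and you will be calculating that after removing supplies that the model normally has. Reconstructions often use a generic compound to represent a family of real ones. If nobody has connected the two, an artificial source can keep everything running, and the omission shows only when that source goes.

In this release, biomass phospholipids need the generic acyl groups Rtotal, Rtotal2 and Rtotal3. The network makes real fatty acyl-CoAs but cannot turn them into these, and by default a triglyceride sink runs backwards to provide them. Under your bounds, the wild type and every knockout will have zero growth, so each ratio will be zero over zero. Reopening the sink would have you screening cells fed on fat that DMEM lacks.

Give the generic groups a synthesis route first. Add this cytosolic reaction:

stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Then add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Test each donor with a temporary demand, since one blocked donor stops the pool, and watch the octadecadienoyl isomer, because human cells cannot make linoleate. Choose your cutoff once the wild type grows in DMEM and yields no ATP or carbon with all uptake shut.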